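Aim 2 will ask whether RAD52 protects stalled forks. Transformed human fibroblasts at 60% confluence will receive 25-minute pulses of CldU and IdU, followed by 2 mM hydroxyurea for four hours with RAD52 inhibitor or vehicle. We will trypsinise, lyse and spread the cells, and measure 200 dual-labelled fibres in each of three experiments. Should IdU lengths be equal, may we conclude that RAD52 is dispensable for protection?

Review: The inference rests on a stain that has two sources at every point along the region at risk. With such redundancy, removing one source leaves the outline unchanged, so partial destruction is scored as preservation.

When a fork reverses, its two labelled daughter strands pair with each other. MRE11 can resect one without shortening the visible tract, and RAD52-inhibited fibroblasts seem to be left in this state, possibly because RAD52 normally helps MUS81 clip the remaining flap. Equal lengths are therefore expected whether or not RAD52 protects forks, and the aim could dismiss a real function.

Please add S1 nuclease. Though best known from gap assays, it is needed here to destroy the strand that conceals the loss. Permeabilise attached cells for 5–10 minutes, wash, and treat with 20 U/mL S1 at pH 4.6 for 30 minutes at 37°C, alongside buffer-only dishes. Wash, scrape and spread. Run inhibitor and vehicle with and without the MRE11 inhibitor mirin at 50 µM.

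Because S1 also cuts at daughter-strand gaps, check by non-denaturing staining after a 20-minute IdU pulse that nascent DNA is what becomes exposed. Then rewrite the criterion: S1-dependent shortening rescued by mirin supports degradation, and a claim of protection requires unchanged lengths after digestion.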